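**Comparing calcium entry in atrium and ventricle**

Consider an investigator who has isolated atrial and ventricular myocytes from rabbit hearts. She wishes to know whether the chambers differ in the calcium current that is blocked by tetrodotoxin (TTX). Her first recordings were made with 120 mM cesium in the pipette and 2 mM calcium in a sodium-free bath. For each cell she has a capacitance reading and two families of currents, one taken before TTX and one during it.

This comparison requires new recordings with N-methyl-D-glucamine (NMDG⁺) in place of cesium. Although Cs⁺ is a useful K⁺ channel blocker, it weakly permeates Na⁺ channels, as K⁺ itself does. At pipette concentrations, its efflux can outweigh Ca²⁺ influx. Because TTX abolishes both, subtraction returns their sum. The Ca²⁺ current appears too small, its reversal shifts negative, and a chamber with modest current may seem to have none. NMDG⁺ cannot pass through the channel and so contributes no opposing current.

Prepare the pipette solution from 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA. Reaching pH 7.3 takes almost one mole of HCl per mole of NMDG. Reverse any overshoot with Tris base, and exclude cesium, potassium and sodium from every reagent. The bath contains 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, adjusted to pH 7.4 with HCl. Using an osmometer, set the pipette solution a little below the bath.

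Clamp each cell at −100 mV and apply pulses from −90 to −25 mV at 5 mV spacing, a range that limits overlap with L-type current. Repeat in 10 µM TTX or more, subtract these records from the controls, and divide by capacitance. Compare the chambers across the entire current–voltage relation under identical conditions.

Examine cells individually, because opposing currents cancel in a mean. An outward difference or negative reversal calls for longer dialysis and a check for drift. The expected inward current is lost at a holding potential of −50 mV but persists in 100 µM Ni²⁺ and 1 µM verapamil.

Direct support for unmasking is limited to a little work in mouse cells at room temperature, so verify it in rabbit by comparing the two pipette solutions. A difference between chambers does not in itself demonstrate different channel composition.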